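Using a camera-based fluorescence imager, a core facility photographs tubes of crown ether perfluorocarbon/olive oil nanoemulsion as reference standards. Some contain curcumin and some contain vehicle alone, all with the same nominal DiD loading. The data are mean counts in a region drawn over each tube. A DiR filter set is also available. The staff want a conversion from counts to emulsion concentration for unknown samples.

A single conversion taken from the vehicle tubes would probably understate the concentration of curcumin emulsion. To see why, write net counts as S = kbC, where k covers exposure and optics, b is brightness per unit of emulsion and C is concentration. Applying the vehicle calibration to a loaded sample returns C × b_loaded/b_vehicle, which is correct only if the brightnesses agree.

Far-red filters avoid curcumin's absorption, but they cannot undo changes within a droplet. Sharing the oil layer with curcumin lowers DiD's output on any detector, whereas closely related DiR is essentially spared.

To isolate the brightness factor, prepare pairs differing only in drug for each dye. Resuspend them and image triplicate twofold water dilutions through 1:16 with identical volume, geometry and unsaturated exposure. Since k and C now cancel, R = S_loaded/S_vehicle.

Use one conversion only when R is indistinguishable from 1 across independent batches, which is likelier with DiR. Otherwise, build a conversion for each formulation. The dye ranking has had little testing, so remeasure R after any change in composition.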